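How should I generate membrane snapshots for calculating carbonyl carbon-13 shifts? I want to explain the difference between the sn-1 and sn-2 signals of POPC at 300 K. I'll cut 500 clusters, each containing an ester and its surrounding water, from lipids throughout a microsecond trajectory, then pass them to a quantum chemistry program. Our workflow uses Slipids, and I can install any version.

Best answer: People will warn you about correlated snapshots, but drawing from many lipids over a microsecond takes care of that. Think instead about where you are cutting, which is at the edge of a region that was retuned between versions. A fit can improve its target while forcing awkward conformations on the atoms just beyond it, and any later calculation inherits them.

Your clusters take their geometry and water exposure from the esters, immediately beyond the retuned glycerol. If both sit at one depth, I'd suspect that you will underestimate hydration's share of the shift difference, and perhaps blame the quantum method.

The 2020 update has exactly that overlap in POPC. Despite better headgroup order and an unchanged area per lipid, it has around four times the sn-1 order error and spurious splitting at C2 and C3. The retuning is the probable cause, though evidence is limited.

Begin with the original parameters, and compare both versions under identical settings before spending any quantum time. Check upper-chain order against NMR hydrogen by hydrogen, treating a difference above 0.02 on one carbon as splitting. Verify that the sn-1 ester is nearer the bilayer center, as structural reasoning predicts, by more than its block-averaged uncertainty. Cut your clusters from the version that does better, which should be the original, and state that the top of sn-2 remains imperfect in either.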